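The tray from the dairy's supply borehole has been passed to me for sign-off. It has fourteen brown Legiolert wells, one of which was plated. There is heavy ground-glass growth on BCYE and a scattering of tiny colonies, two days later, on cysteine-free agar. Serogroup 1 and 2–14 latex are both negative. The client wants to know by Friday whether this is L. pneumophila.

Results like these arise when another organism turns the wells brown, but also when L. pneumophila itself grows feebly without cysteine and escapes both latex reagents. My plates cannot distinguish those explanations, and I do not know which is likelier locally.

For now I am writing "presumptive L. pneumophila, identification pending." I will run mip qPCR directly on well fluid, with MALDI-MS to resolve doubts, and confirm if either identifies the species. If neither does, I have thirteen more wells to try before calling this a false positive.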